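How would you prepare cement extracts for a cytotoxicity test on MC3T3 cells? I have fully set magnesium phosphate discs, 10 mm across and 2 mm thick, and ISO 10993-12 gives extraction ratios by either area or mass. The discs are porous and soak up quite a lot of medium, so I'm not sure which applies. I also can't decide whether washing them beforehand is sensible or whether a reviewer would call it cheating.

I'd use surface area, at 3 cm²/mL, because your discs have a regular, measurable shape. Each has about 2.2 cm² of outer surface and needs 0.73 mL of medium. The standard allows for absorbent materials, so weigh spare discs before and after soaking and add that uptake to the volume. Report disc mass too, for comparison with papers using 0.2 g/mL, which is the better choice for granules or fragments.

Washing isn't cheating if you report it, but it removes the soluble salts the test is meant to detect. If the cement will set in the body, make unwashed discs your main result and run a washed group alongside, perhaps after 24 hours in PBS. Washed discs alone are reasonable for a preformed implant whose manufacture includes that step.

Sterilise by gamma irradiation if possible, or use UV on both faces for screening, though it won't reach the pores. Avoid autoclaving, which alters the hydrated phases. Extract in complete alpha-MEM with 10% serum at 37 °C for 72 hours, as suits an implant, alongside medium without discs. Four discs per tube give about 3 mL. Centrifuge off debris and use it fresh.

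Seed 5,000 to 10,000 cells per well in 96-well plates and, the next day, apply 100%, 50%, 25% and 12.5% extract for 24 hours. Read with MTT or WST-8, using three independent extracts, a toxic positive control and cell-free extract blanks. Viability below 70% of the medium control in neat extract indicates cytotoxic potential.

Measure pH and osmolality, and save some extract for magnesium, calcium and phosphate analysis, since these cements can harm cells just by shifting the medium's composition. If the neat extract fails, renew the medium on fresh discs daily and test each collection to see whether the effect is only an initial burst.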